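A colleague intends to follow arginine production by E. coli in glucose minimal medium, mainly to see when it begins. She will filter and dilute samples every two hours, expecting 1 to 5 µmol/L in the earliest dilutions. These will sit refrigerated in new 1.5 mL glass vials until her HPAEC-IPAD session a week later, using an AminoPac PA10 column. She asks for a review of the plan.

Running stored samples against a fresh blank is routine, but here it could suggest production before any has begun. Unwashed glass adds a peak overlapping arginine, rising from roughly 0.6 µmol/L to about 2.4 µmol/L over a refrigerated week. That rivals her earliest samples, and a fresh blank misses most of it. Whether glass beyond one supplier's does this remains open, so she can test hers by injecting fresh and week-old water from glass and polypropylene beside a low standard. For this fermentation, she should use polypropylene for samples, standards and blanks.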